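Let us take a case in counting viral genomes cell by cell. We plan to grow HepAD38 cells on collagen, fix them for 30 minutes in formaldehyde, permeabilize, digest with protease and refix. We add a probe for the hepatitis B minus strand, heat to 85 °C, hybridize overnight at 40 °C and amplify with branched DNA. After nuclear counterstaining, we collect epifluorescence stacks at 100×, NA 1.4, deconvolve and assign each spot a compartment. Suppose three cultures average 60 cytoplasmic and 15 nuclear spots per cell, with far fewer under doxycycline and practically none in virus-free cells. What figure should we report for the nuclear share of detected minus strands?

We have 15 nuclear spots out of 75, so let's ask whether anything could seriously distort that ratio. A probe for the minus strand has the same sense as the viral RNA, so it should not bind those abundant transcripts. The virus-free cells also show that nonspecific background is negligible.

Heating to 85 °C can open duplex DNA, so we may detect the integrated HBV sequences in HepAD38. These persist under doxycycline, however, and the large drop there limits their contribution. If, for illustration, two or three nuclear spots were integrants, subtracting them would give about 17 to 18%. That is a modest shift, and they are still detected minus strands.

Could we be calling cytoplasmic spots nuclear because they lie above or below the nucleus? That would be serious in a projection, but we have deconvolved stacks with an axial resolution of roughly half a micrometre, against a nucleus several micrometres thick. Only spots near the boundary are ambiguous. To halve our estimate, we would need seven or eight per cell wrongly assigned inward, which is unlikely with three-dimensional assignment. Shrinking the nuclear mask slightly would show the sensitivity.

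So we report about 20% of detected minus-strand spots as nuclear, with the spread across the three cultures and the doxycycline counts alongside. We should not label that figure cccDNA, since the probe also detects relaxed circular and integrated forms.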